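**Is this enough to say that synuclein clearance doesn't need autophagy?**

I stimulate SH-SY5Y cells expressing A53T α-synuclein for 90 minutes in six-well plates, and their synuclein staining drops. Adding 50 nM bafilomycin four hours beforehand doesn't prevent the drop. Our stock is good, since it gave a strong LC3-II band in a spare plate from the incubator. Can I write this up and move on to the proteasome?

**Best answer:** Your pattern can arise either because another pathway removes synuclein or because the block falters during stimulation. Current can push bafilomycin-elevated LC3-II almost back to baseline, which your spare plate couldn't reveal. That finding rests on one lab's work, so check your own cells.

Run sham plus vehicle, sham plus drug, and stimulation plus drug, with no washout. Lyse immediately at switch-off so LC3-II can't rebound, and blot it against a loading control. Claim autophagy independence only if the drug raises LC3-II and that rise survives stimulation while synuclein still falls.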